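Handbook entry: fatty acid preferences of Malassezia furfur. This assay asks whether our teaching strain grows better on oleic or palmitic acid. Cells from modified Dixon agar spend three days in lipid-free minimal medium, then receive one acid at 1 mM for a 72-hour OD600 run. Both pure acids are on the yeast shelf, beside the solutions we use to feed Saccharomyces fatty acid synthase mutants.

1. Deliver each acid in 1% Tergitol NP-40 (not Nonidet P-40), which permits efficient growth on both. Brij-58 suits Saccharomyces mutants, but starved M. furfur will not grow in it, even with 1 mM fatty acid.
2. Warm 10 mM acid in 10% Tergitol to dissolve it, filter, and dilute tenfold.
3. Include Tergitol-only wells. They should stay clear, showing that growth requires the acid.
4. Keep the starvation and suspend colonies without Tween, because carried-over lipid may give weak growth that makes Brij look usable.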